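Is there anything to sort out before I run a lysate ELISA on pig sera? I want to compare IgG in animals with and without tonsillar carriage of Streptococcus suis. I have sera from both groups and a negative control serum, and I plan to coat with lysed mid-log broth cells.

Check whether growth conditions affect your readings. With pneumococci, sera from colonized mice and adults generally react weakly with broth lysate and more strongly with biofilm lysate from a good biofilm former. That may or may not extend to S. suis in pigs.

Pick a strong former by crystal violet staining, lyse its biofilm and broth cells identically, and coat separate wells at equal protein. Titrate a few sera per group beside your negative control. If the biofilm coating improves signal over that control or shifts the group difference, keep both coatings for the herd.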